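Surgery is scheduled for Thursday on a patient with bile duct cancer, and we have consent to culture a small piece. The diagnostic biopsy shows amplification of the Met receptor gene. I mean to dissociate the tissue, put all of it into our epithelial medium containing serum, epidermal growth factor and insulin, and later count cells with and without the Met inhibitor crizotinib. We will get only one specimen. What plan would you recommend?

Divide the specimen on Thursday, giving half your usual medium and half the same medium plus hepatocyte growth factor (HGF), Met's ligand. A reasonable first dose is 250 ng/mL. One line from a recurrent mouse mammary tumor needs HGF to multiply even though Met is amplified. If your patient's cells do too, plating everything without it could cost you the culture. Different labs reach different answers here, and splitting lets you find yours.

Confirm that whatever grows out still carries the amplification. Then wash out any HGF, seed replicate wells and take a baseline count. Give solvent or 500 nM crizotinib, each with and without HGF, for three days. Doublings are log2(final count/baseline count). Read the need for HGF from the solvent pair, and drug sensitivity from wells sharing a medium.

No growth in either control means the culture needs work first. Drop HGF if growth is just as good without it, and assay both ways if it simply speeds things up. If it is indispensable, keep it through both expansion and drug testing.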